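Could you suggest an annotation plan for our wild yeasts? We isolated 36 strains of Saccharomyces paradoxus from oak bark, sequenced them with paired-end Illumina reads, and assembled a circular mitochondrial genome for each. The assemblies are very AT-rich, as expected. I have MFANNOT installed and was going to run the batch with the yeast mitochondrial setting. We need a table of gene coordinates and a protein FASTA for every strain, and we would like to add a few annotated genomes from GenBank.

Use two genetic codes: table 4 to locate the genes, and table 3 to translate them.

The yeast setting, table 3, reads AUA as methionine, and MFANNOT then also accepts it as a start. AUA is not an established initiator in yeast mitochondria, but it is plentiful in AT-rich flanks, so many genes would begin too far upstream. The extensions are in frame and pass checks for missing genes and internal stops.

1. Run MFANNOT on every assembly with `-g 4`, the mold mitochondrial code. Both tables read UGA as tryptophan and have the same stops, so no premature stops will result.
2. Keep the coordinates and discard the proteins from that run. They have leucine where your yeast puts threonine at CUN, and isoleucine where it puts methionine at AUA.
3. Extract each gene's exons from the coding strand, join them in order, and translate with table 3. That choice is settled for Saccharomyces. If you add unfamiliar species, infer their codes first with Codetta or from conserved alignment positions.
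4. Set the translation table to 3 in your exported records.
5. Curate the GenBank genomes in the same way before merging them, since their starts may carry the same error.
6. Confirm that every core gene begins with AUG, and compare aligned N-termini and lengths with curated homologs. Suspect any overhang that starts at AUA ahead of the conserved methionine.
7. Inspect for truncations, readthroughs and misannotated introns, which switching tables will not repair.

Base composition suggests that false extensions run from a few to a few dozen residues, but that is only an estimate. To see their size in your strains, run table 3 as well and compare the start positions. If you ever obtain direct evidence that a gene uses an alternative start, let it override the preference for AUG.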